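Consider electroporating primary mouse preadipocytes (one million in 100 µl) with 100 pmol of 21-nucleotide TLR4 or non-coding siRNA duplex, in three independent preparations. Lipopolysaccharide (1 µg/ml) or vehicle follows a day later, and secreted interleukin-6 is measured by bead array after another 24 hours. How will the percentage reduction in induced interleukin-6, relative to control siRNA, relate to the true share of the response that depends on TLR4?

Let's start with what the pulse and the duplex do besides silencing. Electroporation stresses cells, and RNA can trigger innate sensors or compete for the silencing machinery, so could we lose interleukin-6 for reasons unrelated to TLR4? We have 1 µM duplex in the cuvette, an ordinary electroporation dose, and 21 nucleotides is too short to activate PKR efficiently. Both arms get the same pulse, buffer and RNA load, and vehicle wells account for basal secretion. To mislead us, this particular sequence would have to substantially reduce cell number or hit the signalling or secretion pathway. That is possible, but unlikely to rival the effect of depleting the main lipopolysaccharide receptor.

Next we look at the lipopolysaccharide. Conventional preparations can carry lipoproteins that stimulate TLR2 at 1 µg/ml. That would add some TLR4-independent output, probably a minority, and very little with ultrapure material. It would lower the true share without making our knockdown exaggerate it.

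The larger issue is the receptor we leave behind. Silencing is incomplete, and after one day some existing TLR4 protein will remain. Our dose is probably saturating, so the remaining receptors can still signal strongly, while poorly transfected cells respond normally and interleukin-6 accumulates for 24 hours. As a rough illustration, we could remove 70% of the message and lose only half the response, even if all of it required TLR4.

So we should expect the percentage reduction to underestimate the true TLR4-dependent share. After subtracting each arm's vehicle value, we can read a clear reduction as evidence that TLR4 mediates the response, and its size as a practical lower bound. We cannot call the remainder TLR4-independent, or correct for it by scaling linearly to knockdown efficiency.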